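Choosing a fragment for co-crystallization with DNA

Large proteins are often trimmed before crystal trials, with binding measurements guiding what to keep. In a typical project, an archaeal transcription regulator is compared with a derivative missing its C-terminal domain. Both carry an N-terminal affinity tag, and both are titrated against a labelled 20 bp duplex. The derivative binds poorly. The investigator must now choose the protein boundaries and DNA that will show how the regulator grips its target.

It is tempting to crystallize the C-terminal domain alone, but that assumes the discarded portion has little hold on DNA. The titrations have not established this. A tag can mask a binding surface with no obvious effect while another domain is available to compensate. Delete that domain and the masking becomes costly. Identically tagged proteins can thus make one domain appear solely responsible, leading to a structure that omits part of the interface.

Boundaries should instead be chosen from a comparison of untagged proteins on several lengths of DNA.

First, map predicted DNA contacts from one terminus to the other, and attach a removable tag away from them. Purify the regulator and its derivative, digest both, and clear out the tag, protease and undigested material. This step matters most. Where digestion is impractical, prepare N-tagged and C-tagged forms of each.

Second, determine dissociation constants in replicate on 20, 40 and 60 bp duplexes, using approximately 1 nM labelled DNA and equal GC content in a common buffer. A domain that seems dispensable on the shortest duplex may strengthen binding severalfold when there is space for multiple contacts.

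Third, calculate R = KD(derivative)/KD(whole regulator) for each condition, followed by R(tagged)/R(untagged). When this quotient differs from one by more than experimental scatter, the tag has distorted the comparison, and the untagged measurements should govern the design.

Fourth, examine oligomerization, for example by size-exclusion chromatography with light scattering, since the deleted domain may also hold subunits together. Any supporting cellular work should use untagged proteins detected with an antibody, or fusions at each end.

The isolated domain becomes a reasonable candidate if its removal abolishes binding under all these conditions and it binds DNA by itself. If the untagged derivative retains substantial affinity, keep the additional surface and choose DNA long enough to engage both. Evidence for this kind of tag interference is limited, and obstruction is an inferred explanation. Where untagged proteins already confirm the original result, further tag controls are unnecessary.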